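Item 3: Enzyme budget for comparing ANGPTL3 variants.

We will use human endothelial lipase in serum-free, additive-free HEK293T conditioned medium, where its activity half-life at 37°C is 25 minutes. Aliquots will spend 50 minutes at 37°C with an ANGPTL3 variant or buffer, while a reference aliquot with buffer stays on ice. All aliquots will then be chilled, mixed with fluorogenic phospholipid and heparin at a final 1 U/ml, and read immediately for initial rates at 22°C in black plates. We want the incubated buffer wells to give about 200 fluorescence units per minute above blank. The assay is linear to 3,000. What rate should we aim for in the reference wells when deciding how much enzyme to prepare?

A half-life correction assumes first-order loss under the conditions in which the half-life was determined, with no appreciable loss or recovery afterwards. Here the 25-minute value applies to the same enzyme, medium and temperature as the incubation. Fifty minutes is two half-lives, leaving one quarter of the starting activity, so the reference must give 200 divided by 0.25, or 800 units per minute.

Stabilisation during the incubation would upset that calculation. Serum or heparin can alter lipase stability, but the medium contains neither, and heparin arrives only after chilling. It cannot protect enzyme retrospectively, and there is no good reason to expect 1 U/ml to restore thermally inactivated enzyme during an immediate reading. Any effect on the surviving enzyme applies to both sets of wells and cancels in their ratio.

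The same reasoning covers the change in temperature. Catalysis at 22°C will differ from that at 37°C, but both the target and the reference are defined at 22°C. Decay on ice should be slight, and taking initial rates leaves little time for further loss in the plate. ANGPTL3 inhibition needs no allowance, because the target refers to the buffer wells, against which the variants will be compared.

Finally, the reference has to be measurable at the same enzyme loading. A rate of 800 is only about 27% of the linear limit of 3,000, so no separate dilution is required.

Aim for about 800 fluorescence units per minute above blank in the ice-held reference wells, and use that same amount of enzyme in every aliquot. This can be expected with good confidence to leave about 200 in the incubated buffer wells.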